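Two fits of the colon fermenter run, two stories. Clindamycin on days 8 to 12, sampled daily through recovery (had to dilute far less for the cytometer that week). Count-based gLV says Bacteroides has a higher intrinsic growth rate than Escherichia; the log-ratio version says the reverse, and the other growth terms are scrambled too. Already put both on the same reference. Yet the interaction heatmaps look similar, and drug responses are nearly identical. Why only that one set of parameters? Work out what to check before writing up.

The likeliest cause is the biomass crash your dilutions suggest. Log-ratio gLV effectively assumes constant total load. Although load multiplies only the interactions, large swings can scramble growth rates while interactions hold up fairly well and drug responses best. The mechanism is uncertain, but growth terms, as intercepts, may absorb the missing density effect. Because proportions sum to one, they also trade off against a constant added across each interaction row.

First verify the dilution corrections and cytometer background that week, and plot totals. Divide totals by their mean and compute the variance: near or above 1, don't interpret the log-ratio growth rates. Then refit the count model with totals held constant, matching ridge penalties. If it reproduces the log-ratio ranking, losing load explains the reversal. If not, compare scaling and zero handling, especially for suppressed Bacteroides.

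Finally, block-bootstrap the Bacteroides minus Escherichia growth difference. Report the count-based ranking if it holds. Otherwise, call it unresolved and lead with the drug responses.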